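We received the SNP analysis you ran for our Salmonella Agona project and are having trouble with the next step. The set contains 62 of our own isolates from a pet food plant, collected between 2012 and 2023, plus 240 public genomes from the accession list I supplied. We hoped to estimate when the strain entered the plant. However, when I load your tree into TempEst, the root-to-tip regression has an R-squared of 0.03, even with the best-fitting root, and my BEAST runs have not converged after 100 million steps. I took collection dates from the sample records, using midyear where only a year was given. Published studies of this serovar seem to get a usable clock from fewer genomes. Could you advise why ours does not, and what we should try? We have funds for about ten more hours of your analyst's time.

Most likely, the public genomes span divergent lineages whose old differences swamp eleven years of mutation. Published clocks often come from a single lineage. Longer BEAST runs won't fix this.

We would spend two hours checking whether your isolates form one clade, repeating TempEst on each plant clade with its nearest public relatives, and checking outliers for wrong dates or poor sequence. Midyear dates are fine.

Four hours would go on recalling SNPs against a close reference and masking prophages and recombination, the next suspect. If signal emerges, the remainder would cover BEAST with a strict clock, constant population size, invariant site correction and date randomisation.

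Otherwise, a published rate as a prior gives a conditional estimate. Either way, this dates your isolates' common ancestor, which may precede or follow entry.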